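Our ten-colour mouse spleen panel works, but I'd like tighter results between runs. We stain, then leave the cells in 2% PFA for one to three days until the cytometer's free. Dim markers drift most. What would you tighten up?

I'd stop storing the cells in PFA. One to three days in fixative gives variable increases in autofluorescence and damage to tandem dyes, which hurts dim markers most. Fix for 15 to 20 minutes in 2% methanol-free PFA, wash twice and keep them in staining buffer at 4°C in the dark. Aim for a consistent interval before acquisition, ideally the next day.

Fix your compensation controls the same way, using the panel's own tandem lots. Keep cell number, staining volume and time constant, and set voltages to the same bead targets each run.

To check the gain, split one stained spleen between both methods and compare stain indices on days one and three. If drift remains, include a frozen reference aliquot in each run and move the dimmest markers to PE or APC.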